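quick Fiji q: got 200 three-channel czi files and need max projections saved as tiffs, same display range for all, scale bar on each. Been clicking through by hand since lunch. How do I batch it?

Use a macro with Bio-Formats. Open File > New > Script, choose ImageJ Macro as the language, and paste this in:

```
src = getDirectory("Input folder");
dst = getDirectory("Output folder");
lo = newArray(100, 100, 100);
hi = newArray(4000, 4000, 4000);
setBatchMode(true);
files = getFileList(src);
for (i = 0; i < files.length; i++) {
  if (endsWith(files[i], ".czi")) {
    run("Bio-Formats Importer", "open=[" + src + files[i] + "] color_mode=Composite view=Hyperstack stack_order=XYCZT");
    run("Z Project...", "projection=[Max Intensity]");
    for (c = 0; c < 3; c++) {
      Stack.setChannel(c + 1);
      setMinAndMax(lo[c], hi[c]);
    }
    name = substring(files[i], 0, lengthOf(files[i]) - 4);
    Stack.setDisplayMode("composite");
    saveAs("Tiff", dst + name + "_max.tif");
    run("RGB Color");
    run("Scale Bar...", "width=20 height=4 font=14 color=White background=None location=[Lower Right]");
    saveAs("Tiff", dst + name + "_rgb.tif");
    close("*");
  }
}
```

Replace lo and hi with each channel's display limits, taken from a bright projection you've already made. The bar width is in calibrated units, normally microns. You'll get a three-channel TIFF for measuring and an RGB copy with the bar burned in.

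Save any open images first, since the macro closes them, and test on three files. It assumes one z-stack per file, so files with multiple scenes will give you only the first.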